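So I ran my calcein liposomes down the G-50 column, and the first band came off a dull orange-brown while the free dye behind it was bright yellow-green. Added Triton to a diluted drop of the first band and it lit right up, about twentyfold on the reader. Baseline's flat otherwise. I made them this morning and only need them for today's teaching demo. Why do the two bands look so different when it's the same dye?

The difference is concentration. Inside the liposomes, calcein is so crowded, typically 50 to 100 mM, that it quenches its own fluorescence, and you mainly see the orange-brown colour of concentrated dye. The free calcein gets diluted on the column, so it glows yellow-green.

Triton breaks open the vesicles, letting the trapped dye disperse and light up. A twentyfold jump with a flat baseline means you have a good, well-sealed preparation.

Keep it in the dark until the demo, and dilute it in your column buffer, since water can cause osmotic leakage. For the best effect, put two diluted tubes over a blue light, dim the room, and add Triton to one at about 0.1% final.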